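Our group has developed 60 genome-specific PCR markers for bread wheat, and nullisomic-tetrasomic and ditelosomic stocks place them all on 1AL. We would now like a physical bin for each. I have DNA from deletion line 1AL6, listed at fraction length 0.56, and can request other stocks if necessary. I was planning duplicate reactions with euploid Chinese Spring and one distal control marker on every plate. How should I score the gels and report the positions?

Request 1AL1 (0.17) and 1AL3 (0.61), and base your bins on them. Line 1AL6 retains some markers that 1AL3 lacks, so calling its bands proximal would misplace distal loci. Cytology measures the shortened chromosome, while PCR finds a sequence wherever it survives in the genome. Duplicates and arm controls cannot expose this, and a lone distal control may miss it.

1. Run all markers on the three lines, adding several known distal markers spread along the arm.
2. Check that losses are nested. Anything absent from 1AL3 should be absent from both shorter-armed lines.
3. If a line reproducibly violates that order for several markers, drop its breakpoint as a boundary and look up its other aberrations.
4. Report presence in both 1AL1 and 1AL3 as centromere–0.17, presence in only 1AL3 of that pair as 0.17–0.61, and absence from both as 0.61–1.00.
5. Look for broad agreement with linkage or syntenic order.

Meanwhile, label 1AL6-positive markers "1AL, bin unresolved". The evidence is thin and other seed lots may differ, so step 2 also tests your own stock.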